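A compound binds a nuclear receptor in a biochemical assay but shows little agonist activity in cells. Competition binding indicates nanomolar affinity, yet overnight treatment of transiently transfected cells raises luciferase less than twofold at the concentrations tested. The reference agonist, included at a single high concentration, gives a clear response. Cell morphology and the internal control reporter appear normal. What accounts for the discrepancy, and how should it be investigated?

The compound is most likely an antagonist or weak partial agonist. Competition binding measures affinity, but activation also requires a receptor conformation that recruits coactivators. The main alternative is inadequate exposure through serum binding, poor permeability, efflux or metabolism.

To distinguish these, titrate the compound from about 0.1 nM to 10 µM, alone and against the reference agonist at its EC50 to EC80. Establish that curve first, because a saturating dose can mask competition. Include a known antagonist and use charcoal-stripped serum. Inhibition to baseline indicates antagonism, while a plateau matching the compound's own activity indicates partial agonism. Reversal by excess agonist supports competition.

If there is no inhibition, try a six-hour treatment in serum-free medium. Restored activity suggests serum binding or instability, and LC-MS of medium and cells can show whether the compound survives and reaches them. If exposure is adequate, confirm binding by another method, since fluorescence interference or aggregation can mimic competition.

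A coactivator peptide recruitment assay is a useful fallback because it tests efficacy without a membrane barrier. Before classifying the compound, also measure two or three endogenous targets in a relevant cell type, as selective modulators can look nearly inactive on a single reporter.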